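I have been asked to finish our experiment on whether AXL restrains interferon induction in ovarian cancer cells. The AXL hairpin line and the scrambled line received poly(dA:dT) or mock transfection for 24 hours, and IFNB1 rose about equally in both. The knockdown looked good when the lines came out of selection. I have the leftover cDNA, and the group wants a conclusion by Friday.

I should measure AXL in that cDNA before concluding anything. Stimulation can restore a silenced transcript within a day, even while controls stay flat, so my lines may have converged.

With ΔCq as AXL Cq minus reference Cq, I will calculate the fraction remaining, 2^−(ΔCq_knockdown − ΔCq_control), separately for mock and stimulated cells. If stimulation pushes it toward 1, Friday's answer is "inconclusive," and I will repeat with a knockout or acute inhibitor. Evidence for such rebound is limited, so I will let these samples tell me whether it happened.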